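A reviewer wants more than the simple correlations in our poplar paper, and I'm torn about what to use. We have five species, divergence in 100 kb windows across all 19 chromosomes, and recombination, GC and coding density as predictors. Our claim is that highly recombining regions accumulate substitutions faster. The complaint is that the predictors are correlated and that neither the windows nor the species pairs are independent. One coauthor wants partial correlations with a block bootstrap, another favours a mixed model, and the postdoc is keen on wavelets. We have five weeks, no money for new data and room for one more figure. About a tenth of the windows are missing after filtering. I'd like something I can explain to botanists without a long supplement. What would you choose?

I would choose partial correlations with a block bootstrap, calculated on branch lengths instead of pairwise divergence. That answers all three complaints in terms botanists will follow: partial correlations hold GC and coding density constant, blocks allow for similar neighbouring windows, and branches avoid counting shared history repeatedly.

Fix the species topology and estimate branch lengths in each window with IQ-TREE or baseml, preferably from noncoding sites. Calculate the partial Spearman correlation with recombination for total tree length and for each of the five terminal branches. For 95% intervals, resample blocks 2,000 times, using the same blocks for every branch. Start at 2 Mb, check that residual autocorrelation has faded by that distance, and confirm with 5 Mb blocks and whole chromosomes. Define blocks by position and leave missing windows out, checking whether they cluster where recombination is low.

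The bigger risk is the word "faster". Poplars carry substantial ancestral polymorphism, and linked selection leaves more of it where recombination is high, raising divergence without any change in substitution rate. That contribution should stay roughly constant with split age, whereas a rate effect makes the raw slope of divergence on recombination steeper for older splits. If the slope doesn't grow, soften the claim to higher divergence. Also repeat the analysis with only A/T and G/C swaps, which biased gene conversion should not affect.

If divergence turns upward at chromosome ends, refit the slopes on the middle half of each chromosome, varying the cutoff. Fast, highly recombining ends can hide an interior slope that is negative and falls with split age. This may not hold in poplar, but if the sign flips, report both and limit your claim to the ends.

For the figure, show simple and partial correlations with intervals for each branch, with slope against split depth in a second panel. This should take about three weeks, leaving two for writing.

A mixed model would be better for formally testing differences among species, but it still needs spatially correlated errors, since a random chromosome effect won't handle neighbouring windows. Wavelets are best when physical scale is the question, but your gaps make them awkward. Rerunning at 500 kb and 1 Mb gives the postdoc much of that answer in one sentence.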